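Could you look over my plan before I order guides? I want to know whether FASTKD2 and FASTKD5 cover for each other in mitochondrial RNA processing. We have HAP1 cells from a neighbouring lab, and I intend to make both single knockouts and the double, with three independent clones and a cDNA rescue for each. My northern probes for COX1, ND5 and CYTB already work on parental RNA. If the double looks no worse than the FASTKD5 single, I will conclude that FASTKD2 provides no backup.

Hold the order until you know what your cells express. Wild-type HAP1 can lack detectable FASTKD2 mRNA and protein. Laboratories differ on this, and nobody knows how common it is, so test your own stock. If the gene is silent, your FASTKD2 knockout will remove nothing, and your FASTKD5 single will already lack both proteins. It would match the double whether or not the two can cooperate. Extra clones and FASTKD5 rescue share that background and would give no warning.

1. Measure FASTK and FASTKD1 through FASTKD5 in the parent by RT-PCR and immunoblot. Run an expressing line alongside, such as 143B for FASTKD2, so you can tell absence from a failed assay. Blot both whole-cell lysate and enriched mitochondria, with a mitochondrial loading control.

2. If FASTKD2 is missing, move to a line expressing both targets. Alternatively, introduce FASTKD2 or empty vector into both parental and FASTKD5 knockout cells. A smaller knockout effect with FASTKD2 present supports compensation.

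3. If another relative is missing, report that background and limit your compensation claims to the expressed members.

4. After editing, blot the family again, along with the processing factors MRPP1 and ELAC2. FASTKD5 loss can lower these two and FASTKD3, making part of the phenotype indirect. Look for increases too, and confirm that rescue returns any altered protein to its parental level.

5. Compare singles and double one transcript at a time, quantifying precursor and mature bands separately. Relatives can cooperate on one RNA and oppose each other on another.

6. Measure mitochondrial translation before claiming a loss of function, because even a badly depleted mRNA can support normal synthesis.

If all six members are present and the untargeted ones hold steady, you can interpret the knockouts in the usual way.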